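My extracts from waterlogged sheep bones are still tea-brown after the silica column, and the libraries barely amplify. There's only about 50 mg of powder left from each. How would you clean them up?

I'd clean the existing extracts and save the powder. The colour is almost certainly humic material, which follows DNA through silica and inhibits library enzymes. Pass half of one extract through an inhibitor removal column, such as Zymo OneStep. If colour remains, rebind it to a MinElute column using your short-fragment binding buffer, wash two or three times with PE, and elute in 25 µl of EB with 0.05% Tween 20.

Check by spiking a control qPCR with treated and untreated extract, neat and at 1:10. A delay of more than a cycle or two against water indicates inhibition. If it persists, use a fifth to a tenth as much extract. Build fresh libraries, since repair and ligation probably suffered too, and add about 0.4 mg/ml BSA to the indexing PCR. If there is no inhibition, DNA is probably scarce, and single-stranded libraries are your best option.

Should you need the powder, try 20 to 25 mg from your least valuable sample. Prewash it in 1 ml of 0.5 M EDTA for 15 to 30 minutes at room temperature, then digest overnight at 37°C in fresh EDTA with 0.25 mg/ml proteinase K. Spin hard, leave the dark pellet behind, and purify on silica magnetic beads, which often carry over less colour. Include a blank, and freeze the prewash because it may hold recoverable DNA.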